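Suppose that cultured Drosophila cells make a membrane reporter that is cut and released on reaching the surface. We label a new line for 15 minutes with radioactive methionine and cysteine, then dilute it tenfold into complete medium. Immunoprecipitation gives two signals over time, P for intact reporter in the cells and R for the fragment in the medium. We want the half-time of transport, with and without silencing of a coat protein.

Let intact reporter be processed with rate constant k, and let s(t) be the rate at which label still enters it after dilution. If the fragment retains the label and recovery is complete, then

dP/dt = s(t) − kP and dR/dt = kP.

The familiar result P(t) = P(0)exp(−kt) follows only when s is zero. If incorporation instead lingers briefly and adds a fraction a of the starting signal, the later curve is approximately

P(t) = (1 + a)P(0)exp(−kt).

This reaches half of P(0) at [ln(2) + ln(1 + a)]/k. Setting a to 0.2 makes the answer roughly a quarter too long. Whenever s exceeds kP, the band actually grows, but a smaller s biases the result without any visible rise.

Can s be appreciable? In some procyclic trypanosome RNAi lines expressing VSG, it remains so for up to half an hour. Support for this is limited, and fly cells need their own test. Adding the two rate equations supplies one:

d(P + R)/dt = s(t).

Transport cancels, so a rising sum exposes ongoing labeling. A falling sum suggests degradation or lost material. The procedure follows from this.

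1. Measure P + R at 0, 5, 10, 20 and 30 minutes in silenced and control cells, with and without cycloheximide. If it is constant without drug, dilution is enough.
2. Otherwise, force s to zero with the lowest dose that holds the sum constant, exploring 10–100 µg/mL. Taking the peak as the origin is no equivalent, since at the peak s equals kP and both processes are still running.
3. Because s must vanish from the outset, premix the drug into the nine volumes of warm medium for both cultures, and chill the zero sample directly after mixing.
4. Collect three biological replicates over about four hours, fit P(t)/P(0) = exp(−kt), and state ln(2)/k with a confidence interval. It describes export, delivery and cleavage jointly, and becomes an uncertain extrapolation beyond the last sample.
5. We assumed that the drug leaves k unchanged. Test this by comparing late slopes of ln P with and without it.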